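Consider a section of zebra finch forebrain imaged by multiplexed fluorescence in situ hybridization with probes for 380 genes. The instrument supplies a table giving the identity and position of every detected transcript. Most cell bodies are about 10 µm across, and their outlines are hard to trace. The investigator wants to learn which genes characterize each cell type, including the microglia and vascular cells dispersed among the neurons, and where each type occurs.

With only 380 genes probed, a square the size of a cell will catch few transcripts, usually from a cell fragment. Independent component analysis (ICA) can extract signatures from gridded counts, but it needs a cell type's genes to vary together. In such sparse squares, it may return individual genes instead. Squares of about 40 µm can still reveal dispersed cell types, because ICA separates sources that share a square.

To set the width, bin at 10, 20, 30, 40, 60 and 90 µm. Remove bins with fewer than five transcripts, normalize with sctransform, and fit about 100 FastICA components using all genes. Orient each component's most extreme weight positively and retain those with kurtosis above 3. Then count its contributors, the genes whose loadings lie at least three standard deviations from that component's mean loading.

Plot the fractions of components with one contributor and with at most three against width. Work comfortably above the size at which they climb steeply, while still resolving the anatomy, and verify that microglia appear with several coherent markers.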